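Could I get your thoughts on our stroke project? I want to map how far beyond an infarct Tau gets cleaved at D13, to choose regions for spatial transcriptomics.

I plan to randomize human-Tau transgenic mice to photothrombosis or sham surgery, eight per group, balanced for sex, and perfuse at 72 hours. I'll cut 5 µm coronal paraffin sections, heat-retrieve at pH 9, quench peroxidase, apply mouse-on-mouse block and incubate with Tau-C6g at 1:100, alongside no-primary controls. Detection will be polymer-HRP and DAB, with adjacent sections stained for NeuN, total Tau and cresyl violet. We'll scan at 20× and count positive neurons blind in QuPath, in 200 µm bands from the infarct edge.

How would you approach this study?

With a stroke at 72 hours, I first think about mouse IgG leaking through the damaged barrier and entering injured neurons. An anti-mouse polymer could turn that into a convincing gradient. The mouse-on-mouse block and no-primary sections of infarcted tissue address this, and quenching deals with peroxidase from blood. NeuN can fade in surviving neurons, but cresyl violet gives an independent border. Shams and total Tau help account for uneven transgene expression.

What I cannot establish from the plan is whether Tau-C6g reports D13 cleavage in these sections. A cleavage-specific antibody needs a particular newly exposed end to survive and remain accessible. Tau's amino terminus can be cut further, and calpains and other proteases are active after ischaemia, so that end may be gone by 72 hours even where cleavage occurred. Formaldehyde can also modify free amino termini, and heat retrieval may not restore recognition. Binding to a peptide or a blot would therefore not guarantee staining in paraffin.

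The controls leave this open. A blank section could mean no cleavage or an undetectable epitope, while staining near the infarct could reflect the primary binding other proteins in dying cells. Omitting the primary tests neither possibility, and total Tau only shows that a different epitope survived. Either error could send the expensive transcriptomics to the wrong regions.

Of the two, false staining worries me more. A blank result would make you stop and investigate, whereas a neuronal gradient fading from the infarct is just what you expect, and transcriptomics would find injury responses there regardless. What would distinguish that gradient from real cleavage? Cultured cells may lack a cross-reacting brain protein, and a band on a blot would not identify what the antibody binds in fixed, heat-retrieved sections. The control has to retain the brain, the injury and the processing while removing the epitope. Infarcted Tau-knockout brain does this, so any primary-dependent staining there must be something else.

I would make the mapping conditional on that test. Before starting the cohort, stain 72-hour infarcts from about three Tau-knockout mice lacking the transgene beside transgenic infarcts, using the same pH 9 retrieval and 1:100 dilution. Proceed only if the knockouts are blank and the transgenics stain. If both stain, the sections cannot establish D13 cleavage, and I would switch to denaturing blots of regions dissected at increasing distances, with Caspase-6-digested recombinant Tau as the standard and knockout lysate as the negative control. A missing band would remain inconclusive, since the cleaved end might be lost or masked.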